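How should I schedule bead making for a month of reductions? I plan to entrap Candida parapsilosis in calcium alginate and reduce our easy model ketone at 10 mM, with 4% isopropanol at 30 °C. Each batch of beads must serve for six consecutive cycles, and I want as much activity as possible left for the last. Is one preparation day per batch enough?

Your timetable rests on a gel ingredient, and whatever sets a support can also affect the catalyst within it. With this yeast, fresh zinc-gelled beads can carry slow ketones further than calcium ones, which makes zinc the first choice for single runs.

That benefit needs fairly fresh beads, however, and you care about cycle six. On an easy ketone, zinc's lead lasts about three cycles. By the sixth, expect it to retain roughly a tenth of its starting activity, against about two fifths for calcium.

So keep calcium, and allow one preparation day. Drip into chilled 2% calcium chloride, cure for 12 hours overnight, and wash three times in 50 mM Tris, pH 7.5, before the first cycle.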